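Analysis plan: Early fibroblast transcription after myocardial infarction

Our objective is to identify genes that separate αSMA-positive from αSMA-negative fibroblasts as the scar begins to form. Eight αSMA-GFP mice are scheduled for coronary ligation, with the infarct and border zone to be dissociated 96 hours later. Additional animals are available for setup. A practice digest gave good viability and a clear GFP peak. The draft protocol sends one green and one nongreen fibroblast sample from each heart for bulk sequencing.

GFP alone will not define the negative group. At this stage, expect about nine in ten green cells to contain αSMA, but only about one in five αSMA-positive cells to be green. The rest enter the negative fraction and dilute expression differences, however tightly it is gated. Reporter lag is the likely cause. The evidence covers one line and few animals, so we will check it locally.

1. We will co-stain GFP and intracellular αSMA in pilot hearts at exactly 96 hours, excluding immune, endothelial and mural cells. Thresholds will come from identically processed injured nontransgenic tissue, fluorescence-minus-one controls and uninjured fibroblasts.

2. We will measure sensitivity, s, as the fraction of αSMA-positive cells showing GFP, and purity, v, as the fraction of GFP-positive cells containing αSMA. With p as the αSMA-positive fraction of fibroblasts, contamination of the negative gate is c = p(1 − s) / (1 − ps/v). If half the fibroblasts contain αSMA, the expectations above would make nearly half the negative gate myofibroblasts.

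3. We will accept live GFP sorting only if s and v exceed 90% and c is below 10%. These cutoffs are working targets.

4. Otherwise, as we expect, we will sort on the protein. Cells will receive fixable viability dye and surface antibodies, undergo RNA-preserving fixation and permeabilization, and be stained for αSMA with RNase inhibitors present. We will collect antibody-positive and antibody-negative fibroblasts, excluding green cells from the latter. This workflow needs its own RNA quality pilot, along with fixation-compatible extraction and library preparation.

5. If RNA quality is inadequate, we will validate day 10 for live sorting and acknowledge that it represents later biology. Any early live sort will be described as reporter-positive cells versus a mixed population.

6. Before sequencing, we will check αSMA protein and Acta2 RNA in both fractions, especially the negative one, because rechecking GFP only tests the sorter. Expression will then be compared within hearts.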